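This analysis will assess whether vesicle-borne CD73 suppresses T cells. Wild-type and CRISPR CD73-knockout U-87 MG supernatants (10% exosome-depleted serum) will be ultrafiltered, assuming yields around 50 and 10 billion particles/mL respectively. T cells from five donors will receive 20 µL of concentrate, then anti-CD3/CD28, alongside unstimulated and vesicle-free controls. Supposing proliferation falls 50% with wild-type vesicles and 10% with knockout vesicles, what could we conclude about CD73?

We could not conclude that vesicle CD73 causes the suppression, because equal volumes deliver five times as many wild-type particles. If the stated yields describe the concentrates, 20 µL contains about 1 billion wild-type particles against 200 million knockout particles. With a roughly linear response, that alone predicts 50% versus 10% suppression, even if the vesicles are equally potent. Five donors would simply reproduce the same imbalance.

We will therefore titrate both preparations at matched particle numbers and test wild-type vesicles with a CD73 inhibitor. Weaker suppression per knockout particle, together with relief by the inhibitor, would implicate CD73. Overlapping dose curves would point to vesicle quantity.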